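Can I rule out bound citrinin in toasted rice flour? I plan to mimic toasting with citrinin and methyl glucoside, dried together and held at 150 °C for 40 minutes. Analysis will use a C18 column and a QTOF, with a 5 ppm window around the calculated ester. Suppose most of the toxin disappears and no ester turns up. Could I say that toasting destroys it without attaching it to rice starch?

Best answer: You would be carrying a negative result from a simplified mixture over to a food. That works only if the mixture can make the product the food would make, and your search would recognise it. Otherwise the trace is blank whatever happens in the food. Your glucoside and your single calculated mass both lean towards a false negative, so you could declare the toxin destroyed while some remains attached to the flour.

Methyl glucoside is known to degrade citrinin with little or no detectable conjugate, although the reason isn't known. Heated soluble starch does give conjugates, detected after loss of both water and CO₂, with the intact ester scarcely visible. I would suspect the same of rice flour, but it needs checking.

First heat 200 µg citrinin dried onto 100 mg soluble starch at 140 °C for an hour, digest with α-amylase, and locate m/z 369.154 and 531.207. Then toast spiked and unspiked flour. Digest 1 g in 4 mL of 50 mM acetate, pH 4.9, with 200 µL heat-stable α-amylase (95 °C, 30 minutes), followed by 1 mg amyloglucosidase overnight at 55 °C. Look for the matching 369 peaks, preferably on a triple quadrupole, since food signals are weak.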